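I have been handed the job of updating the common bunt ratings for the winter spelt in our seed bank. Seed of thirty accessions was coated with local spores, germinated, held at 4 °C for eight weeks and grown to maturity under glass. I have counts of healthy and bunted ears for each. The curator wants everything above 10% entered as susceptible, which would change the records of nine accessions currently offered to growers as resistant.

Growers will read these ratings as field performance, so I need to ask whether my counts measure that. The 10% limit is a field criterion. In bread wheat, long constant chilling followed by indoor growth can push useful resistances over it, even while the checks behave. The evidence is thin, cold is only the probable cause, and I will have to check whether spelt does the same.

Could I subtract a few points from everything? No, because resistances respond unequally. I will mark the nine as unconfirmed.

This autumn I will coat all thirty with the same spore batch at 0.75 g per 100 g of seed, then sow outside in soil at 5–10 °C. I need resistant and susceptible checks, two randomized blocks, roughly 140 plants per plot and a second season. Incidence is 100 × bunted ears / total ears, with partly bunted ears included. I will distrust passes if the susceptible check falls below 50%.

Only accessions repeatedly above 10% outdoors get entered as susceptible. Those failing solely under glass keep their rating, with a note about possible environmental sensitivity.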